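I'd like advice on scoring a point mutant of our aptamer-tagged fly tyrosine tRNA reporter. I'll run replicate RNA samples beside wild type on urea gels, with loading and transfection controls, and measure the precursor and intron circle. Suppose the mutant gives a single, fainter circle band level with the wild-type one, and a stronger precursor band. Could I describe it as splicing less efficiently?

Yes, read that pattern from the gel as reduced splicing. Junction sequencing becomes necessary when a circle shifts or forms a doublet and you want to infer where the cuts fall, because migration can differ with no detected junction change. Your single band would sit at the wild-type position, leaving nothing of that kind to explain. Less circle together with more precursor supports less efficient processing.

Quantify both bands, normalise to your controls, and compare the circle-to-precursor ratio with wild type across replicates. Report a consistent decrease as reduced splicing.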